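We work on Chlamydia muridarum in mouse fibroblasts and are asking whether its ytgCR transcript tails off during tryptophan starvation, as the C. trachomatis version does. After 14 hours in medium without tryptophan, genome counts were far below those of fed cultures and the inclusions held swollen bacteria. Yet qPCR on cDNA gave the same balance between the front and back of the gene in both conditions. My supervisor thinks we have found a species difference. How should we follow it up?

Even in C. trachomatis, medium withdrawal can bring on persistence without making ytgCR lose downstream RNA. That loss, called polarity, appears with indolmycin or interferon-gamma. Your swollen bacteria and low genome counts therefore give no grounds yet for a species difference.

First, check that your amplicons flank the tryptophan codons in the C. muridarum gene and amplify at 95–105% efficiency. Then infect HeLa cells with each species in parallel, using serovar L2 as the positive control. Give each species replete medium, tryptophan-free medium with vehicle, and tryptophan-free medium with 120 µM indolmycin, which blocks tRNA charging. Treat L2 from 8 to 28 hours, and pilot dose and timing for C. muridarum. Confirm with titrated interferon-gamma in human cells, since mouse cells may not degrade tryptophan in response.

Compare 2^(Ct5′ − Ct3′) across treatments, with groEL_1 as a specificity check. Before trusting a negative, require polarity within L2 ytgCR and look for a polarity response in C. muridarum itself, such as reduced ytgD:ytgA. Support for this approach is thin and confined to L2, so without that response, inadequate starvation remains possible.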